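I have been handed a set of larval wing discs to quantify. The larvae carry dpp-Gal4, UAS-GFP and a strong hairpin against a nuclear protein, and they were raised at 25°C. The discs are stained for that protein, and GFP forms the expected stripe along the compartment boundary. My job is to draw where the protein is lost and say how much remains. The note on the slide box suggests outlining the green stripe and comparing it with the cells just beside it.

That comparison assumes the cells beside the stripe are untouched, and I don't know that. Gal4 activity too weak to give visible GFP can still make enough hairpin to silence a gene. Cells that expressed Gal4 earlier may also have failed to replenish the protein. In the ovary, c587 RNAi reaches GFP-negative cap cells as well as escort and early follicle cells, even with 18°C rearing and an adult shift to 29°C. That evidence is qualitative, and my driver needs its own map.

First, I need control discs carrying the driver and GFP without the hairpin. They must have the same age, temperature history, staining and imaging settings.

Second, I will identify regions independently of Gal4, using disc landmarks and a compartment marker such as Engrailed.

Third, and most important, I will score the target protein across the whole disc, including cells without GFP, and compare each region with the same region in controls:

Fraction remaining = (knockdown intensity − background) / (control intensity − background).

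Matching regions allows for natural differences in protein level. Dividing by depleted neighbors would make the knockdown look weaker and hide its true width. Posterior cells could serve as a staining reference, but only after I confirm that they retain the protein.

Fourth, I will repeat the map with an independent hairpin and stain younger discs to see when depletion starts. If we add Gal80ts, I will stain before and after the shift, since it limits early knockdown but permits weak activity once the larvae are warm.

Finally, I will draw GFP and protein loss as separate outlines and label unscored regions as unverified. Any wing phenotype could arise anywhere in the depleted territory. Assigning it to the stripe alone would take another driver or a regional rescue, also checked by staining.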